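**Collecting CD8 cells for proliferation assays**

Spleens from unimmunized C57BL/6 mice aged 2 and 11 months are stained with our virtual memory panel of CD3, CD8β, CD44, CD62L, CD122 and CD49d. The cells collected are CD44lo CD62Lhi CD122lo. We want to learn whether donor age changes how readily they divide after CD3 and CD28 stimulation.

1. Confirm the target gate. Ly49+ regulatory cells can distort age comparisons of CD44hi CD122hi CD49dlo cells, but this sort collects naive cells, so it needs no Ly49 split.
2. Sort live CD3+ CD8β+ singlets through the usual naive gate, which already leaves that population behind.
3. Rerun a little of each product to check for CD44hi carryover. Reports on the regulatory subset vary between labs, and this verifies its exclusion directly.
4. Plate equal numbers and compare ages as usual, since cell density affects division.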